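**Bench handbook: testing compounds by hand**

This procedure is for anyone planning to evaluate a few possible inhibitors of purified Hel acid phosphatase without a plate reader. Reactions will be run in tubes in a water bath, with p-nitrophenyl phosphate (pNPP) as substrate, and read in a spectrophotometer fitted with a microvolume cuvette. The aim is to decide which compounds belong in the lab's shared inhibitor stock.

1. **Set up every compound at both pH 5.6 and pH 8.** Acid alone can make you throw out an inhibitor. At 100 µM, cyclic AMP raises Hel's rate on pNPP at pH 5.6 and lowers it at pH 8. Using tubes does not remove this behaviour.

2. **Make two buffers.** The acidic one is 50 mM sodium acetate, 0.1 M NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. Try Tris instead of acetate for pH 8, leaving the rest alone to limit the differences.

3. **Prepare tests, controls and blanks in each.** Tests contain 15 nM enzyme, 1 mM pNPP and 100 µM compound. Controls omit compound and blanks omit enzyme. Separate sets are needed because baseline rates can differ.

4. **Transfer 60 µL into 100 µL of 3 M NaOH at each time point, then read at 405 nm.** The product's colour changes with pH, so all samples must be read in alkali. Wear gloves and eye protection.

5. **Check that controls rise clearly above blanks.** Give slow pH 8 tubes longer, because a sluggish reaction can still show strong inhibition. If neither time nor extra enzyme gives a rate, use acid alone.

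6. **Subtract blanks and divide each linear rate by its own control rate.** This separates the compound's effect from the change in baseline. A reversal between the two sets does not tell you whether pH or buffer caused it.

7. **Revisit compounds previously rejected in acid.** Run triplicates in both conditions, beginning with stimulators. If one inhibits only at pH 8, keep it and rescreen the remaining rejects there. If none inhibits, set aside only those retested, since they cannot speak for the others.

8. **Stock anything that reproducibly inhibits in either condition.** Its effect may differ elsewhere, so confirm it at your experiment's pH and in its buffer before use.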